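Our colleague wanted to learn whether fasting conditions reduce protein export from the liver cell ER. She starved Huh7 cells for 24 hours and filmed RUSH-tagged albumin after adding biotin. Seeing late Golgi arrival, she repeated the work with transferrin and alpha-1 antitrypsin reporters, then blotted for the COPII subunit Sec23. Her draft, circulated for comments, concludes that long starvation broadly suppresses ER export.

The conclusion goes beyond the evidence, chiefly because the three reporters share one release step. If starved cells take up biotin or unhook cargo more slowly, all three will arrive late. The blot cannot help, since COPII can be depleted while transport recovers.

She should keep one RUSH reporter and add two assays. One should time Golgi arrival of a self-aggregating mutant FKBP cargo, dispersed with 50 µM synthetic FKBP ligand. The other should require no release: she can SNAP-tag endogenous ERGIC-53 and use the initial intensity slopes of new peripheral puncta as a proxy for export. Each needs fed and 24-hour-starved cells, plus a 2-hour group to check that slowing is detectable. Triggers belong in each group's own medium.

These additions could change her conclusion, because both can read normal after a day of starvation despite a persistent RUSH delay. The cause is unresolved, and Huh7 cells may behave differently. She can keep "broadly" if all three slow. If RUSH stands alone, she should report a cargo- or assay-specific effect.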